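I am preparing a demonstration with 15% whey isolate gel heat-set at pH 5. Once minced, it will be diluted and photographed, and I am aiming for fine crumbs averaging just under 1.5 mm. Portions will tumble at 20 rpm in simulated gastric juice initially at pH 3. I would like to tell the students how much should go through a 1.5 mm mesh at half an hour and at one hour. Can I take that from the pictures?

Yes, you can. The deciding fact is that your gel is set at pH 5. Finely minced gel of this kind passes the mesh completely in a tumbled digest, just as images of the dispersed mince predict.

Pictures do mislead when the gel itself is set at pH 3. That mince can have much the same mean size and still leave about a fifth of its nitrogen on the sieve between 30 and 90 minutes, possibly because its fragments clump. For that gel you would need to sieve the digests and report measured passage with the digestion method. In your experiment, pH 3 describes only the starting digest, and the pH 5 gel passes fully under that condition.

Go ahead as planned. Spread out the diluted mince, photograph it beside a scale, and confirm that you have achieved the fine size you intended. Describe the result as the ability to pass a mesh, since it does not measure protein hydrolysis. Tell the students to expect complete passage at both times.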